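An enzymologist would naturally assume that a flavin radical absorbs light just as strongly after its protein binds a partner. I've been reading that binding can dim it, possibly by shielding the flavin. Fitting with the unbound spectrum then undercounts radicals. The general point is that a preset signal per molecule turns a change in response into a false composition.

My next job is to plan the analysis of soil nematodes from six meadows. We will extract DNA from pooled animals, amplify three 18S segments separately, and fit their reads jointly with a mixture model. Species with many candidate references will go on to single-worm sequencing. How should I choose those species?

I too have a preset response, whose errors will flow into the composition. Equal yield per segment is my fixed spectrum, and PCR bias is my binding partner. The outcome differs, though: surplus reads in one segment could bring in references that amplify only there, and miscalls could bring more. I might pick worms for a species that one segment already resolves.

For bacterial 16S, joint count fitting does leave a fair minority of species vaguer than their best region. For nematodes I need to check. I'll reconstruct the full community four times with identical settings, once per segment and once jointly. For each species, I'll keep all groups, split their frequencies evenly among members, normalise to proportions p, and tabulate exp(−Σ p ln p). Species ambiguous in every run get priority, while narrower single-segment lists stay provisional and get checked against the other segments' reads.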